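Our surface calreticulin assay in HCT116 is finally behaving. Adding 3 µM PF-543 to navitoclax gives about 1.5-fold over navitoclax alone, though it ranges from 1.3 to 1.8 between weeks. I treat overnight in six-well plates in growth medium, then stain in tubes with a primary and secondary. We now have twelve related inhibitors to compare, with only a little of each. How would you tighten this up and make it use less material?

I'd move to 96-well plates and a directly conjugated antibody, cutting compound use about twentyfold and removing washes.

1. Seed about 15,000 cells per well and treat the next day in 100 µl, keeping serum lot, timing and DMSO constant.
2. Detach with Accutase, pool with floaters, and stain cold in a V-bottom plate with titrated antibody for 30 minutes.
3. Measure median fluorescence in viability-dye-negative cells, since leaky cells expose internal calreticulin.
4. Include vehicle, navitoclax alone, the PF-543 combination and an isotype control on every plate. Express each increase relative to PF-543's to reduce weekly drift.

Confirm that your 1.5-fold survives miniaturisation. In that pilot, also rinse some wells and try 100 nM PF-543 in 5% delipidated FBS, retitrating navitoclax, since serum S1P may mask SphK1 inhibition. If that works in HCT116, screen in that medium at tenfold lower doses. Otherwise, run all twelve together at 0.3, 1 and 3 µM in duplicate on three days. Retest hits without navitoclax, and remember that micromolar activity may not reflect SphK1 inhibition.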